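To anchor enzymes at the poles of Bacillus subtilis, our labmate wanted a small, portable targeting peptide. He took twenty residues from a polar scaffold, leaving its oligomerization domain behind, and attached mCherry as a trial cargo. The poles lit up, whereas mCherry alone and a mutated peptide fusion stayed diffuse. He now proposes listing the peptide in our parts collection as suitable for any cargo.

Retest the peptide on monomeric superfolder GFP, with lysine or arginine at position 206, before listing it. Weak self-association of mCherry may have replaced the missing oligomerization domain, in which case a monomeric enzyme could fail to localize. His controls would be diffuse either way.

Alongside that fusion, build two dimerizing versions, one with alanine at 206 and one with N149Y, using the same linker and tagged end. Include each free tag and the full scaffold with the monomeric tag. Confirm intact proteins at similar levels, then score the fraction of fluorescent cells with foci in about 100 cells from each of three cultures.

If the monomeric fusion reaches the poles, the part needs no added dimerizer. If only the dimerizing fusions do, and free tags are diffuse, label it "sufficient when dimerized" and check that a leucine zipper rescues the monomeric fusion. If only mCherry works, record an unexplained tag dependence.

This concern rests on limited evidence from E. coli, so let these constructs settle it for Bacillus. Measure enzyme activity separately.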